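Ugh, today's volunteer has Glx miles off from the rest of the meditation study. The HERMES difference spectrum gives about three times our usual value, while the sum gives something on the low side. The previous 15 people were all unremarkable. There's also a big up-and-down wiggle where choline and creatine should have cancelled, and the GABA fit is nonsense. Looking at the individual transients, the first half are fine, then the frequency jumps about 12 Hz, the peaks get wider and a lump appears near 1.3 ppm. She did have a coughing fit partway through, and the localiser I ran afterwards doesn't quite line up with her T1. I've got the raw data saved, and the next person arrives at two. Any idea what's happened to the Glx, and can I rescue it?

She almost certainly moved when she coughed, and you can probably rescue the first half. The shift spoiled the shim and brought in scalp fat, giving the 1.3 ppm lump. Mismatched subspectra then left the choline and creatine wiggle, while the 12 Hz jump put the editing pulses off target and changed Glx co-editing. The distorted difference fit probably inflated Glx, and broad lines and lipid lowered it in the sum.

1. Keep only the transients before the cough, cutting a little early and retaining complete four-step HERMES cycles. Aligning the later ones cannot undo the altered editing or voxel position.
2. Realign and refit, using the original T1 for segmentation. If the water reference came after the cough, use creatine ratios.
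3. Check that the wiggle and lump have gone, and that linewidth and fit errors meet your usual limits. Expect about 30% lower SNR, so Glx may survive even if GABA and GSH don't.
4. If it passes, flag it as shortened and run the group analysis with and without her. Otherwise, exclude it or rebook her.

There's no reason to change the protocol before two o'clock. Pad the next person's head well and watch the frequency. If it jumps, stop, repeat the localiser, reposition the voxel, reshim and restart.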